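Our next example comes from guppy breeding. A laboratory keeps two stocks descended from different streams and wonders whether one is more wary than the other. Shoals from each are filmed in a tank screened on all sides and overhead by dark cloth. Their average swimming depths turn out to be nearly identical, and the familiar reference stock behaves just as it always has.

Announcing that the stocks behave alike could mean overlooking a large difference. In some zebrafish mutants, cover erases severe bottom-dwelling, and in others it reveals surface-dwelling. Controls can stay unchanged throughout, so your reference stock cannot vouch for the setup. Whether guppies do this is unknown, so find out. Film fresh shoals of both stocks screened, and also uncovered in the middle of the room, keeping tank and water level constant. Score all three depth zones for each shoal, and test whether the difference between stocks depends on the setting.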